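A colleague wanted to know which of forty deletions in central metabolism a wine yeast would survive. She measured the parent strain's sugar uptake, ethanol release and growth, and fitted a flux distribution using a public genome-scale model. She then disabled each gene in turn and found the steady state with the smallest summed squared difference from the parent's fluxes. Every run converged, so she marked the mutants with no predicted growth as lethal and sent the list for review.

Fluxes like these come from equations whose scale a curator chose freely. Multiply one equation by ten and its flux falls tenfold, making the same chemical change a hundred times cheaper in her objective. An equivalent model could therefore call different deletions lethal, even with absolute differences.

She should compare metabolite turnovers, where that factor cancels. After splitting reversible reactions, calculate each internal metabolite's turnover by summing coefficient times flux over the reactions producing it. Minimize the summed absolute turnover changes from the parent under the same constraints, then reread growth.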